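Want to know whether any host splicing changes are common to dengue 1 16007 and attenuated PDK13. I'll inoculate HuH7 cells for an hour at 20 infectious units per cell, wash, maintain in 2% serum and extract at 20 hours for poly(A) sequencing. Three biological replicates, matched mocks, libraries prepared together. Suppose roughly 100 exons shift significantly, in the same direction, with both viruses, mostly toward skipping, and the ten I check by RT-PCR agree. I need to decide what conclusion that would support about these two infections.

Poly(A) sequencing measures exon inclusion from the ratio of reads supporting the included and skipped forms of a transcript. Because that ratio is calculated within each gene, it is largely independent of overall expression. At 20 infectious units per cell, nearly all susceptible cells should be infected together, so the harvest samples roughly one replication cycle. Matched mocks account for handling and low serum, and preparing the libraries together limits batch effects.

PDK13 may replicate more slowly, leaving the two infections at somewhat different stages at 20 hours. Would that matter here? It would if I were ranking the strains by effect size or calling an exon strain-specific. My question is what they share, and each virus is tested against mock. A lag could hide some common events or make them smaller in one infection, but it would not create about 100 significant shifts in the same direction. One harvest is enough for this claim.

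Agreement in all ten RT-PCR checks, by a method independent of library preparation and read mapping, gives good confidence in the set as a whole.

The result would support the conclusion that 16007 and PDK13 both alter host splice isoform abundance in HuH7 cells at 20 hours, with a common set of roughly 100 exons shifting mostly toward skipping. The attenuated strain retains this response. I will report the shared exons with each virus's change in inclusion relative to mock.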